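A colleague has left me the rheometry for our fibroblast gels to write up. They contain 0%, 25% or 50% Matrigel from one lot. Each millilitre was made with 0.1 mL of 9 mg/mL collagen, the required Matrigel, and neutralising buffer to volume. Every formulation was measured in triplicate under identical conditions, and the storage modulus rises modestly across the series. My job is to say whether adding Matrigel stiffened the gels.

Should I have expected softening at 50%? That arises when dilute collagen and equally stiff Matrigel are mixed by volume, so that more Matrigel means less collagen and a sparser network. Here, every millilitre received the same amount of collagen, giving 0.9 mg/mL throughout. Collagen dilution therefore plays no part in the comparison, and stiffening is plausible.

I'll plot the replicates, compare the formulations by one-way analysis of variance, and report the differences with confidence intervals. If the rise exceeds the uncertainty, I'll write that adding Matrigel stiffened these gels.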